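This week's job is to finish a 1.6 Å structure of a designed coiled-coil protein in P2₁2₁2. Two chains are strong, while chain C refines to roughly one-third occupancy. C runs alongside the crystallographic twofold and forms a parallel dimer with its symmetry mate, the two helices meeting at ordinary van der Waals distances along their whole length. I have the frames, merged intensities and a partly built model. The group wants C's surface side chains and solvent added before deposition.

A weak chain beside a twofold deserves a moment's thought. If the axis mapped C onto space that C already fills, the map would blend mutually exclusive orientations. I would then build in a temporary tripled cell, with reindexed data and flags on the unmeasured reflections, so that REFMAC5 could separate them.

Here, though, the helices only touch. Both can be present together, and each has its own density. This is a normal dimer that is missing from some sites. A supercell would have nothing to separate and would add model bias, so I will refine conventionally.

1. I will make the routine checks of twinning statistics, space group and frames, and keep the present indexing and free-R set if they pass.

2. I will give C a single group occupancy. Its atoms are on general positions, so being near the axis calls for no further reduction. Since occupancy and B factors are correlated, I will compare its B factors with those of neighboring chains.

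3. In Coot, I will lower the contour around C and display symmetry atoms. I will confirm the register against the strong chains, then fit common rotamers wherever the density supports them.

4. I will add waters only at peaks with sensible hydrogen bonds. Those that depend on C will share its occupancy. Some peaks may be solvent that fills the site when the dimer is absent, so I will avoid forcing side chains into them.

5. I will refine in REFMAC5 with local NCS restraints, checking clashes, rotamers, R-free and difference density after each round. Doubtful stretches will get an omit map.

6. Once no interpretable peaks remain, I will deposit this model with the measured data, noting C's partial occupancy and the symmetry operation that completes its dimer.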